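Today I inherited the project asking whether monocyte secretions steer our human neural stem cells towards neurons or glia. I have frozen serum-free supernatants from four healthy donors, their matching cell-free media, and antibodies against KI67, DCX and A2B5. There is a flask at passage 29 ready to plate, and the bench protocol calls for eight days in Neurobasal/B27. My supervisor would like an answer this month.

Using that flask would be quickest, but what would I make of flat markers? So much passaging can erase the glial response, and Neurobasal/B27 can hide both lineage responses. Even a convincing KI67 drop would not reassure me, because that can survive either problem.

So my first task is to find stock below passage 10 and order KnockOut DMEM/F-12, which I will supplement with 2% B27. The bench medium becomes my comparator.

Each donor's batch will go into both bases at 5%, 12.5% and 25% for the eight days, opposite equal amounts of its cell-free partner. I will reserve wells for a known inducer to show that differentiation is detectable.

After independent runs, I will model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment) + (1 | donor). The interaction terms will tell me whether the base changes the answer. I need that check because the recommendation comes from limited work on one line. I will only believe a negative that holds in early cells across media with successful positive controls.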